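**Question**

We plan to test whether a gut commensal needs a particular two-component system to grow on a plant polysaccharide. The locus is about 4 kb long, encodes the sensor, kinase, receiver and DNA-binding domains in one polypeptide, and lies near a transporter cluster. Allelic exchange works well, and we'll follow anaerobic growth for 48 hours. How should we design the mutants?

**Best answer**

Whenever a knockout stands for the loss of a whole system, ask whether it leaves a component that could cause trouble by itself. With separately encoded kinases and regulators, both single mutants can be defective although a strain lacking both is normal, possibly because the abandoned partner signals inappropriately. The system then looks more important than it is.

That requires a partner to survive the deletion. Your kinase and regulator are one protein, so removing its coding sequence removes both.

An ordinary knockout and complementation will do. Make one unmarked, in-frame deletion covering all the domains, and restore the gene at near-native expression. Compare that strain with the mutant and parent carrying empty vector, on the polysaccharide and on glucose. A rescued defect specific to the polysaccharide supports the requirement.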